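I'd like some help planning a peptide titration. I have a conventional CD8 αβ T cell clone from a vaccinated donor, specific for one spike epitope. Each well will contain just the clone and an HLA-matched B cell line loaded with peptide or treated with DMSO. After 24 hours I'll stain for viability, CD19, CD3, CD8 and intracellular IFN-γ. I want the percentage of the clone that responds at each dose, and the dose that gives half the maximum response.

You can use a straightforward CD8 gate and subtract the control. A 24-hour spike stimulation causes trouble in mixed populations such as vaccinated donors' PBMCs, where MAIT, γδ T and NK cells start making IFN-γ as bystanders and the DMSO control does not account for them. Your wells hold only a conventional clone and a B cell line. None of those lineages is present, so the IFN-γ+ T cells you count belong to the clone.

1. Prepare a peptide dilution series wide enough to run from no response to a plateau. Keep the DMSO concentration equal at every dose and in the control, and below 1% v/v.
2. Load a separate portion of B cells with each dilution, then wash away free peptide. Handle the control B cells in the same way.
3. Combine the B cells with the clone in replicate U-bottom wells, holding cell numbers and the ratio of the two cell types constant.
4. Incubate for your planned 24 hours. Have brefeldin A at 5 μg/ml and monensin at 2 μM present from hour 20 onwards.
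5. Apply the viability dye and surface antibodies. Fix and permeabilise the cells, then add the IFN-γ antibody.
6. Gate live single cells, set aside the CD19+ B cells, and select CD3+ CD8+ cells. Draw this gate generously, since stimulated T cells can lower their surface CD3.
7. At each dose, calculate the net response as the IFN-γ+ percentage with peptide minus the IFN-γ+ percentage with DMSO, using the same gates throughout.
8. Plot the net response against the logarithm of the loading concentration, and fit a four-parameter logistic curve.

Report the net percentages as the responding fraction of your clone, and take the midpoint of the fitted curve as its half-maximal dose in this assay.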